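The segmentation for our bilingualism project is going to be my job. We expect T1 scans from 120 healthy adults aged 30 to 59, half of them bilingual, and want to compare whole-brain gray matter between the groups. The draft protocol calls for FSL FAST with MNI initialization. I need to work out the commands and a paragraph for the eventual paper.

That initialization has to go. It would leave both gray and white matter further from manual labels than FAST gets unaided. Making a study average from those results would help, but some error would come along.

So my source maps must come from a run with no priors, on extracted, bias-corrected brains. I'll split people into their thirties, forties and fifties, with both language groups together. Five-year bins would do about the same. For each decade I'll refine an average template by nonlinear registration, warp the partial volume maps onto it and average each tissue. Then I'll register those priors back to each person and rerun with `-A`, `-a` and `-P`. That last flag keeps them in the final classification, and without it the age matching buys nothing clear.

In the paper I can write, "We avoided MNI initialization because it reduces agreement with manual labels." Adding "owing to poor atlas registration" would turn one possible explanation into a finding. Nor should I claim better white matter than prior-free FAST gives. I'll amend the protocol and use the shorter sentence.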